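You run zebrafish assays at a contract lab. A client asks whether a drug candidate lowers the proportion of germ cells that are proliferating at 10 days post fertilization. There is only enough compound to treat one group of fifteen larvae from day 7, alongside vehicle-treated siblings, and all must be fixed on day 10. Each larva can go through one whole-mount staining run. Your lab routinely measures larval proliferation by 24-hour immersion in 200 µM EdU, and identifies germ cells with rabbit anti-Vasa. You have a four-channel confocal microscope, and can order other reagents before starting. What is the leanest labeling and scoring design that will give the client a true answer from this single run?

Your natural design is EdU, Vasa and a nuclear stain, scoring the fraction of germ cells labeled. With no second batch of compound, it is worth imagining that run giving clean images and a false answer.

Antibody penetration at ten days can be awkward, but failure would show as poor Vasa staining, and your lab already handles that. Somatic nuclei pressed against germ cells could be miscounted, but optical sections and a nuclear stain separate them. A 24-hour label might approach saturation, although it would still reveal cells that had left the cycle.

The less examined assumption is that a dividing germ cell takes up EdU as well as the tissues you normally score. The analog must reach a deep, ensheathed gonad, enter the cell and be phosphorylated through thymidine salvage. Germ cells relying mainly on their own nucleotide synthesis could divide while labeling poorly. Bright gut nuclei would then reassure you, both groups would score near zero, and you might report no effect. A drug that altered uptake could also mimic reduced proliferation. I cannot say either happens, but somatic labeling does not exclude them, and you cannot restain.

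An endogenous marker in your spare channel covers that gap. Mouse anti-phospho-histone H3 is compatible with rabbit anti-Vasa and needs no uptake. That does not yet establish that it can carry the comparison by itself. Would enough germ cells be positive? Counting only metaphases and anaphases would give very few, but the mark appears earlier, across the whole nucleus, and amplification makes weak signal visible.

How much that adds cannot be calculated. Measurement in larval gonads, from a thin record, puts it at roughly half of day-10 germ cells, enough for a comparative index. The same experimental evidence makes the EdU worry serious: your usual immersion can label most gonadal soma and no germ cells, even as their numbers rise. Nobody has pinned down why, and results vary between labs, so EdU should be trusted only after you have seen it label wild-type germ cells.

Use tyramide-amplified mouse anti-phospho-histone H3 as the readout, with rabbit anti-Vasa and DAPI, and leave out EdU. Compare the per-larva percentage of germ cells with nucleus-wide staining between drug and vehicle. Confirm the stain on untreated day-10 larvae before spending the compound, and match the groups closely for stage, since the index changes quickly with age.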